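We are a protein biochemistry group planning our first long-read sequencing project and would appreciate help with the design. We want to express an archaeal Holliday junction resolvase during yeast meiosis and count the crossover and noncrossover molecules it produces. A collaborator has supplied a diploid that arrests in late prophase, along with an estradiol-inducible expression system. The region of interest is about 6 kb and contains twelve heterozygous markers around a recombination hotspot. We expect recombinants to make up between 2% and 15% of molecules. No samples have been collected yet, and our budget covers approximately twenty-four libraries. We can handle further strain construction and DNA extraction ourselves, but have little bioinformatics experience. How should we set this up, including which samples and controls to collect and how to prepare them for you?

I would use PCR-free Nanopore sequencing with Cas9 enrichment, because PCR template switching creates false recombinants. Also stop new double-strand breaks before induction. Assuming the arrest is ndt80Δ, breaks continue, and an unbiased resolvase can look crossover-specific even against vehicle, probably by cutting young intermediates destined to become noncrossovers.

1. Build strains with inducible, nuclear-targeted, tagged resolvase and a catalytically dead version. Include REC104-FRB in an anchor-away background (RPL13A-FKBP12, fpr1Δ, tor1-1), so rapamycin stops breakage. Check that estradiol does not also release your collaborator's arrest.
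2. Pilot adding 1 µg/ml rapamycin at about 7 hours, once junctions have accumulated, then 1 to 4 µM estradiol an hour later. Confirm expression by western and harvest 2 to 4 hours after induction. Recombinants should plateau with rapamycin alone; otherwise check depletion and induce later.
3. Collect seven conditions from three independent meioses: premeiotic, a strain completing meiosis, and five given rapamycin (just before induction, induced, vehicle, induced dead enzyme, and estradiol without resolvase). Noncrossovers accumulate during arrest, so count gains over the preinduction baseline.
4. Use the remaining three libraries for each parent and a parental mixture, which measures false calls.
5. Freeze pellets from about 50 ml, keeping spares. Extract gently with Zymolyase, RNase and proteinase K, aiming for 5 µg by Qubit, mostly above 30 kb.
6. Cut 1 to 2 kb outside the region at sites shared by both parents. Aim for 5,000 spanning reads per sample, giving 100 recombinants at 2%.

Have your facility pilot two libraries first, since multiplexed enrichment yields vary. PCR-free whole-genome sequencing is a simpler fallback, but costs more per useful read.

For analysis, supply FASTQ files, both parental sequences, marker positions and a sample sheet. After minimap2 alignment, exchanged flanks indicate crossovers, while internal conversions with parental flanks indicate noncrossovers.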